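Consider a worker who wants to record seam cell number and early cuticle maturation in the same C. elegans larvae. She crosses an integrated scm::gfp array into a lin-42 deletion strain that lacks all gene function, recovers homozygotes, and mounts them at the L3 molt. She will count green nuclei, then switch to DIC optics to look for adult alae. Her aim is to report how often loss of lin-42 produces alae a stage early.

She must also score the unmarked mutant. Nearly all lin-42 nulls make precocious alae, but scm::gfp can almost abolish them while seam counts stay normal. Penetrance therefore cannot be transferred between marked and unmarked strains untested. Grow both together, well fed, and examine at least 20 of each by DIC at the L3 molt. Compare the fractions with any alae and with complete alae using Fisher's exact test. If they differ, report alae from the unmarked strain, or try elt-5::his-24::mCherry and test it likewise. The evidence covers only one null allele.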